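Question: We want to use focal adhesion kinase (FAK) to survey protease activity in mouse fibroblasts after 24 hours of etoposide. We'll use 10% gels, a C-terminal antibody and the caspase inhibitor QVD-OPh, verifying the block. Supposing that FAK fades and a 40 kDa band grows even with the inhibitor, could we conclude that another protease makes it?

Best answer: Your inference takes the band's identity from its size. Unlike molecules can run together, and the signal then gets assigned to whichever one you had in mind. A fatty-acid-linked oligonucleotide drug, for instance, travels in an albumin-sized plasma peak even without albumin, possibly on other proteins of similar size.

Your albumin is the presumed fragment, and the other occupant is FAK-related non-kinase (FRNK). You would be hunting a protease to explain a newly synthesised protein.

In these cells, DNA damage induces transcription of FRNK, which shares FAK's C-terminus, while FAK is lost by a separate process. The pattern looks like cleavage whether caspases are active or blocked. Before trying more inhibitors or mapping sites, treat cells that lack full-length FAK but keep the internal FRNK transcription unit. A band there cannot have been cut from FAK. Then confirm by deleting the FRNK-specific noncoding region, which should remove the band while preserving FAK expression.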